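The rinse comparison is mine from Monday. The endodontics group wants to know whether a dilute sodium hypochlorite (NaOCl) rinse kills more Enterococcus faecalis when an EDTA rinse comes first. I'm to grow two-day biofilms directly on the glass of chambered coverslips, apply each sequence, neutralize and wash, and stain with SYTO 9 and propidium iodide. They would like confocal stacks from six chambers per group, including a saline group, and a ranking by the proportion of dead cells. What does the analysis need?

I'll calculate red/(red + green) for each stack and read it in the ordinary way, as an index of the share of cells with damaged membranes.

Seeing NaOCl, EDTA and these dyes together does remind me of a problem in extracted teeth. Human root dentin exposed to those two irrigants fluoresces red after staining, even without inoculation. In a root, that background raises the ratio and may exaggerate killing, which is why I would prepare roots without NaOCl and account for the dentin before scoring them.

These biofilms, however, grow directly on glass. Whether treated dentin holds on to dye, glows by itself or exposes its own nucleic acids, there has to be dentin in the specimen for any of it to happen. My chambers contain none, so that source of red is absent.

The job is therefore routine. I'll collect the stacks at our usual fixed settings, average the fields within each chamber, and rank the rinses by their mean red fraction across the six chambers.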